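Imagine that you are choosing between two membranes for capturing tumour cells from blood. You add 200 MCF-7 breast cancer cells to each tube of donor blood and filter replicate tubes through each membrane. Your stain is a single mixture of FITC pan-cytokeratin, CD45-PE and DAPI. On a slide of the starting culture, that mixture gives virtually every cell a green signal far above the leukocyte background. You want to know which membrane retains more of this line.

Can we trust the stain to find what the membrane caught? The time to worry is when cytokeratin is scarce or its level is unknown, as with some lung cancers. Directly labelled antibodies can then miss most cells, however many isoforms they recognise. There you would use unlabelled primaries, a bright subclass-specific secondary and a CD45 antibody of a different subclass.

But look at our starting slide. These cells are already uniformly bright with the very mixture we plan to use, and our question concerns only this line. A second layer would add an incubation and washes with little prospect of revealing more cells.

So keep the one-step stain. Fix, permeabilise, stain and wash both sets of membranes alike, and image at the same exposure, with unspiked blood as your background control. Count the nucleated cells that have cytokeratin and lack CD45. Divide by 200 and multiply by 100 for percentage recovery. Then compare the membrane means, with a confidence interval for their difference, and choose accordingly.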